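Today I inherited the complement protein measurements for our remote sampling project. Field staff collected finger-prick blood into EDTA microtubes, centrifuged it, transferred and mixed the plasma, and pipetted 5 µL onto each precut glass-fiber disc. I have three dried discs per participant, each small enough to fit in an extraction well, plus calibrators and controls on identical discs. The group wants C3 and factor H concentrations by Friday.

Dried plasma on glass fiber makes me stop and ask where the separation happened. When whole blood separates by flowing along the membrane, the 5 mm next to the red cells can give almost twice the protein per area found farther out. For those samples I would drop that band, extract from 5 to 20 mm in one piece, and use total protein to correct shifts affecting a whole strip.

Here, though, a centrifuge removed the cells before anything touched the membrane. There is no red-cell edge to measure from. Each disc holds a known volume of mixed plasma, and extracting all of it makes the position of the protein irrelevant. Trimming would only lose sample and spoil my known volume.

So I will follow the ordinary procedure. I will put each intact disc into a well, add internal standards, extract and digest it, and read concentrations from the matching calibrators. After checking the controls and the agreement among triplicates, I will report each participant's mean for both proteins.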